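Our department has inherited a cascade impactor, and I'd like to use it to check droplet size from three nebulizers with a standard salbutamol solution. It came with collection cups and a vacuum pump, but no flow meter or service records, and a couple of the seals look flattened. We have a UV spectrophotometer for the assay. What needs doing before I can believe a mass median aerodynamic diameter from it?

You need new seals, a leak test, a measured flow and a nozzle check. The cups suggest a Next Generation Impactor, which I've assumed below, but confirm the model.

Replace the full seal set, clean the nozzles and run the manufacturer's vacuum decay test. Borrow or buy a calibrated flow meter and set 15 L/min, within 5%, at the inlet. Send the impactor for stage mensuration, since worn or blocked nozzles shift the cutoffs. You can rank nebulizers provisionally without it, but publishable diameters need it.

Follow USP 1601 or Ph. Eur. 2.9.44, omitting the preseparator and adding a backup filter. Chill the impactor at 5 °C for at least 90 minutes and start within five minutes of removal, because evaporation shrinks droplets. Keep fill volume constant and try a one to two minute collection, shortening it if deposits streak.

Rinse the induction port, cups and filter into known volumes and read against standards at 276 nm. Faint stages may need smaller rinses or about 225 nm, with a filter extract blank. Check spiked recovery first, and aim to account for 85 to 115% of the dose, including what remains in the nebulizer.

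Plot cumulative mass undersize against log cutoff and interpolate at 50%, making sure your spreadsheet uses the 15 L/min cutoffs. Run each nebulizer at least three times, rotating the order.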